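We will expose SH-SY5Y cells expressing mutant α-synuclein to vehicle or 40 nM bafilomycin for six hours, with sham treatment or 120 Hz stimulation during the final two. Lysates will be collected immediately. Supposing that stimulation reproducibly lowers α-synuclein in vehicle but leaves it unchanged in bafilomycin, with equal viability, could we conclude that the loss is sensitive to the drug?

This design applies an inhibitor together with a treatment that might counteract it. Such interference misleads when an effect survives the inhibitor and is taken to bypass its target. Stimulation can indeed erase most of bafilomycin's LC3-II signal in ordinary SH-SY5Y cells, by an unknown route, and might do so in yours. A claim of autophagy independence would therefore need the block verified in stimulated dishes, harvested as stimulation ends.

Your supposed result, though, is that the loss disappears. Weakening the drug would make those dishes behave more like vehicle, and could not explain its preventing the loss. Interference may occur, but your conclusion would stand. Run the four arms as proposed, test whether the stimulation effect differs between drug and vehicle, and report the loss as bafilomycin-sensitive.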